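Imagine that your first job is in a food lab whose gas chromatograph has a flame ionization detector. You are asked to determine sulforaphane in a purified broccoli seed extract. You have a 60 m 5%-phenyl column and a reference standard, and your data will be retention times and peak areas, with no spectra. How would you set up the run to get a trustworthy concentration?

Most of you would ramp the oven until everything came off. But oven heat converts sulforaphane to 3-butenyl isothiocyanate in the column, so you lose peak area and gain a broad hump ahead of the peak, even with a cool inlet. We know this from standards on one GC-MS. Since it happens before the detector, you should expect it with a flame too.

Take the oven from 70 °C to 150 °C at 10 °C/min, then wait 60 minutes, or longer if the peak needs it. Inject at 225 °C with a 20:1 split.

Is that sure to work? On the system where the effect is known, yes, the hold removes the hump, whether or not active sites or dirt contribute. I can't promise a gain on yours, because how much other columns lose is unsettled. You can find out by running both oven programs in triplicate at your working concentration, with an internal standard and nothing else changed. Unless both are free of humps and their area ratios agree within repeatability, use the hold.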